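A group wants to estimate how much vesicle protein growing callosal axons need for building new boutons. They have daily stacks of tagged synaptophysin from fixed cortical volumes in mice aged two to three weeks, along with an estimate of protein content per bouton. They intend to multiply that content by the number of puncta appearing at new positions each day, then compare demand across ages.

Consider what produces a punctum at a new position. Between sessions, let B puncta form, L disappear and R relocate within the volume beyond matching distance. Let S splits each add one punctum and M merges each remove one. Neglecting boundary crossings and accidental matches:

Scored gains = B + R + S

Scored losses = L + R + M

The budget requires B, but relocation and splitting reuse existing protein. Both happen within minutes in developing axons, and large puncta also relocate, so size filtering cannot remove R. The proposed product overstates construction, probably most in the youngest mice.

Subtraction cancels R:

N₂ − N₁ = (B − L) + (S − M)

Daily stacks therefore support net density change, (N₂ − N₁)/volume, provided detection stays constant. They cannot isolate B, so the group should report net punctum accumulation and leave gross protein demand undetermined.

To examine the other terms, track puncta in stacks taken twice a minute for up to 30 minutes at each age. Measure displacement, and express splitting and merging each as 100 × events/(puncta × minutes). Daily R remains unmeasured, and extrapolating short movies is too uncertain to supply a correction.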